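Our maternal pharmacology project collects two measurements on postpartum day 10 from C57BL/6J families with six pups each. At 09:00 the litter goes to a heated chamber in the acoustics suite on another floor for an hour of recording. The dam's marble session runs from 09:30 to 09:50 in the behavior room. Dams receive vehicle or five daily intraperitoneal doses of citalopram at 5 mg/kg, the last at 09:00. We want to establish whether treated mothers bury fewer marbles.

Reductions in burying become undetectable when a nursing dam has her pups with her, because she then covers only about one marble even without a drug. On this schedule the litter is on another floor throughout her session. That problem does not arise, so run the assay as booked and make the standard comparison.

1. Randomize dams and code the syringes, so that expectations cannot influence handling or scoring. Use about 16 × (SD / expected difference)² animals per group for 80% power, taking the estimates from dams run on this schedule.

2. After the 09:00 injection, put the dam in a test cage containing 5 cm of sawdust. The 30-minute wait lets her acclimate while the drug is absorbed.

3. Distribute 20 marbles evenly at 09:30 and lift her out at 09:50. Keeping to the clock gives every dam the same interval since dosing and the same time away from her young.

4. Tally the marbles covered by two-thirds or more before moving the cage, since jolts shift the bedding. Reunite the family when recording ends.

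5. Look at the vehicle counts as a routine quality check. They should be comfortably above the range of zero to two. Information on nursing mice is sparse, so our own controls are the best guide to the baseline.

6. Measure activity and rotarod performance at a matched time after dosing, because sedation also lowers counts. Use vehicle dams as the reference, as mothers normally move less than females that have never bred.

7. Subtract the vehicle mean from the citalopram mean, and give a confidence interval and a two-sample test. With adequate control counts and normal movement, a lower score can be accepted as a drug effect on burying.

8. Describe the outcome as burying during pup separation, because it may not reflect a mother's anxiety when she is undisturbed.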